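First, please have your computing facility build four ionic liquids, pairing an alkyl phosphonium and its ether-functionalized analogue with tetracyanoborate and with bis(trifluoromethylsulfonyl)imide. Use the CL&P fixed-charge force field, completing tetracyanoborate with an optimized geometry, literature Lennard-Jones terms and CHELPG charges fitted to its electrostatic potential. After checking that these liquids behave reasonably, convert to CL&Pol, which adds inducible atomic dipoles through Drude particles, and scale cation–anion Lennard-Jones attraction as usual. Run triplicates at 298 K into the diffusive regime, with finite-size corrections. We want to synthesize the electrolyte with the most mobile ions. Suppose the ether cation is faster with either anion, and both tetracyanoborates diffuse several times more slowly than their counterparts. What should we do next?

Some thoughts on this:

A severalfold slowdown with tetracyanoborate would surprise me. It is a compact, weakly coordinating anion whose common salts are about as fluid as their bis(trifluoromethylsulfonyl)imide counterparts, or more so. Phosphonium salts might differ, but what else could produce that gap?

Could it be box size? The relative correction is roughly 2.8 times the hydrodynamic radius divided by the box length, about 17 percent for a 0.3 nm ion in a 5 nm box. It is similar across the liquids and already corrected. Sampling also seems insufficient, since diffusive triplicates should scatter by tens of percent, far short of a factor of four.

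How much energy does that factor represent? At 298 K, RT is 2.5 kJ/mol, so fourfold slower motion needs only about 3.5 kJ/mol of extra barrier. Could the charges supply it? CHELPG fits the potential outside the ion, leaving buried boron and carbon poorly determined, so quite different charge sets fit almost equally well. Moving just 0.05 of an electron from boron, 6.5 angstroms from a cation, to a nitrogen 4 angstroms away changes that interaction by about 7 kJ/mol. Screening and the other three arms cancel much of this, but several contacts contribute, and the borrowed Lennard-Jones terms were not necessarily balanced against these charges. The error could be large enough.

Would CL&Pol repair it? Drude particles and the usual scaling leave the underlying charge distribution in place. Both slow liquids share that anion model, so their agreement offers no independent support. The ether advantage is more convincing because it survives a change of anion.

I would provisionally keep the ether cation and postpone choosing the anion, since a tetracyanoborate parameter artifact seems more likely than not. Next, simulate ethylmethylimidazolium tetracyanoborate with the same parameters and compare against its measured viscosity and diffusion. Then refit the charges with the buried atoms restrained and rerun the two phosphonium tetracyanoborates, letting only a model that passes that comparison decide the synthesis.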